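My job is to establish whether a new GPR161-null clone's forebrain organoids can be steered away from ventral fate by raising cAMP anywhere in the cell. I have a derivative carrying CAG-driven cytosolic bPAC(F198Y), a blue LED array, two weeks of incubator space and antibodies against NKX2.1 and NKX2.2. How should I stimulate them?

A strong promoter and long stimulation make me think of lost selectivity, which often follows when a component is oversupplied. A bacterial activator made in excess, for example, fires its reporter even without inducer. In these organoids, chronically lit cytosolic bPAC suppresses ventralisation as ciliary bPAC and forskolin do, perhaps because cAMP overruns its compartments.

That misleads only if I need the cytosolic enzyme to be inert, or want to say where cAMP acts. My question accepts cAMP anywhere. Even if some reaches the cilium, a fall in ventral cells still means yes.

I'll use the line as the dorsalising treatment it is, with ordinary 470 nm pulses of 100 ms every two minutes for the fortnight. I'll keep the usual dark siblings and illuminated cultures without bPAC, and compare ventral fractions.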